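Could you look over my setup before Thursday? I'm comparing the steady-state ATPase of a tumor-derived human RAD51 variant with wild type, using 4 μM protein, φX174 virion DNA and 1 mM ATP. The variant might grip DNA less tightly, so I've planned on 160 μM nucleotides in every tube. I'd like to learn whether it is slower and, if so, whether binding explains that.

Center the experiment on 12 μM nucleotides, which gives three per protomer. Beyond its optimum, extra ssDNA slows wild type, so at 160 μM it could match a variant that is really almost twice as slow.

Run both proteins with 0, 4, 8, 12, 16, 24, 40 and 120 μM nucleotides, changing nothing else, and see where each curve crests. If the variant crests later, suspect binding or assembly, recheck its concentration and measure binding directly. If it crests in the same place but lower, weak binding is an unlikely explanation.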